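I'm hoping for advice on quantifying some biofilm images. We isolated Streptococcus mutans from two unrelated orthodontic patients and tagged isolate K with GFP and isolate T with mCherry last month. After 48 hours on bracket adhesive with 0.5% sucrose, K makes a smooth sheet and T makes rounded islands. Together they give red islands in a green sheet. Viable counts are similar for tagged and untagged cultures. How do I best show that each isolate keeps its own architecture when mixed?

You first need to know whether T makes islands without its tag. An mCherry construct can cause aggregation in one clinical isolate and have no such effect in the next, and viable counts do not reveal where cells sit. Nobody knows how common this is, so test it directly.

1. Construct K-mCherry and T-GFP to complete the set.

2. Grow the four tagged strains and both parents individually on your adhesive, on three separate occasions.

3. Apply a shared counterstain in a separate channel and collect at least five stacks per sample. Score sheet versus islands, coverage, island size and thickness.

4. Drop any strain that repeatedly differs from its parent by more than replicates differ. A normal K-mCherry does not clear T-mCherry.

5. If only T-mCherry fails, use K-mercherry's pairing with T-GFP and leave your current mixtures out of the analysis. If none fails, run both pairings and confirm that the islands follow T.

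6. Mix 1:1 at the same total inoculum as the single cultures. Compare each strain's height and volume per area with its own single culture, and check overlap in side views.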